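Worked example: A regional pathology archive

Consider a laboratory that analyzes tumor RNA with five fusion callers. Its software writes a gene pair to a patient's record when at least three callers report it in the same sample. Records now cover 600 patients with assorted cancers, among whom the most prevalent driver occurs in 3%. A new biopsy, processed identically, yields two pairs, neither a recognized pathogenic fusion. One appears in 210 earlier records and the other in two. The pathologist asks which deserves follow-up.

An archive frequency is only as meaningful as the rule for entering the archive. Where a report from any one program is enough, a program with many false positives can attach a genuine fusion to numerous patients who lack it. Such an archive must be recounted, using agreement among callers, before common pairs are discarded.

In this laboratory, each entry already represents three or more callers agreeing on one sample. A program acting alone cannot have added anybody to either count, and the ordinary calculation is appropriate.

Divide the number of patients with each pair by the number analyzed. The first gives 210/600, or 35%, and the second gives 2/600, or about 0.3%. A cutoff of 10% lies comfortably above the most prevalent driver, so the first pair is removed as recurrent background.

The second proceeds to the routine checks. It should have at least four supporting reads from one caller and should not be a likely read-through between same-strand genes under 200 kb apart. If it passes, it merits follow-up, although rarity alone does not establish that it drives the tumor.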